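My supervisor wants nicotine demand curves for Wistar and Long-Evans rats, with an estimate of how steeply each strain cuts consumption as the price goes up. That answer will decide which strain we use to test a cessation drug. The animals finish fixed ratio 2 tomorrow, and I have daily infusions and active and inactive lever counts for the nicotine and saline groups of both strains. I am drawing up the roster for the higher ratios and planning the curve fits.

A quick fit restricted to rats that already prefer the active lever would describe only early discriminators. If one strain sorts out the levers later, I would understate its acquisition and build its curve from a selected subset. I cannot repair that afterward, because rats left off the roster generate no demand data.

So intake and catheter patency will decide my roster. For each strain I will calculate the saline mean + t × SD/√n, its upper 95% confidence limit, using n controls and n − 1 degrees of freedom. Any patent rat whose three-session mean exceeds the limit for those sessions goes forward. A borrowed cutoff could admit ordinary background pressing.

I am fixing the next rule today. A rat lacking preference counts as a late acquirer, and enters the fits, if active presses average at least double inactive presses across three consecutive escalation sessions. I will not impose the intake limit again, since falling consumption is what I am measuring.

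This approach has little validation, so I will fit with and without late acquirers and see whether our choice of strain changes.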